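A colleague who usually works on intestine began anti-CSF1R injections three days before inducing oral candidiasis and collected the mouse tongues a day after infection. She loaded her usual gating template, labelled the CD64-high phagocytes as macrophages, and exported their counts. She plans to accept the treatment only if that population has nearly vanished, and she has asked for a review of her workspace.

That criterion could discard a successful experiment, because neither the expectation nor the marker transfers from gut. In infected tongue, this brief treatment removes Langerin⁺ dendritic cells, while Langerin⁻ macrophage-like cells persist at about control levels. Those dendritic cells are also CD64-high, so her template would misreport their disappearance as incomplete macrophage depletion.

She should regate live CD45⁺CD11c⁺MHCII⁺ cells on Langerin and CD11b, compare absolute numbers with infected isotype controls, and judge treatment by Langerin⁺ loss. Supporting evidence is sparse, so she should also check her Langerin⁻ counts for a partial decline.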